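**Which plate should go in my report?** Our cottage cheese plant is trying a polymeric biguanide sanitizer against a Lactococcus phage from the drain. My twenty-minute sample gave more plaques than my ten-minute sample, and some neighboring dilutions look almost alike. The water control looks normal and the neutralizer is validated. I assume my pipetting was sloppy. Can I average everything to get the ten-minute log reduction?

**Best answer:** Don't average or choose a plate, because the disagreement may be your main finding. Polymeric biguanide can bunch phages together while leaving them infectious. Each bunch gives one plaque, so counts drop without kill and can climb when bunches separate. Neutralizer validation never exposes phage to working sanitizer and cannot exclude this.

Run three independent trials, sampling before dosing and at 2, 10, 20 and 30 minutes. Dilute 50-fold into neutralizer immediately, keep handling identical, and plate tenfold steps beyond the first expected blank. Work out plaques × 50 ÷ (mL plated × dilution) for every step.

Of N plaques on two adjacent, equally plated dilutions, about N/11 belong on the weaker, with standard deviation 0.29√N. If that repeatedly fails, or rebounds keep exceeding your water control's scatter, report suspected aggregation and no kill figure. Quote the highest well-supported titer from ten minutes onward as minimum survival.

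Even tidy repeats would establish only a reduction in plaque-forming units. Evidence on this effect is limited, so seek electron microscopy of treated and untreated phage to see whether yours are clustered or broken.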